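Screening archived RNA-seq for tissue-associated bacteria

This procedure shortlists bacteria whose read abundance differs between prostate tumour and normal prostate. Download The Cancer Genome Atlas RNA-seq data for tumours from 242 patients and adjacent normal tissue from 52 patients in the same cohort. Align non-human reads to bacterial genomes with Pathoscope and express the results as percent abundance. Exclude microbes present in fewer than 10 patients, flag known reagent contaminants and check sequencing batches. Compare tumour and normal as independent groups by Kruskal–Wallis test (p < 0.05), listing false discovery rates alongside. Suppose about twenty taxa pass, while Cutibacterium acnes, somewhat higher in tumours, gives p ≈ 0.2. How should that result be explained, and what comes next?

Let's first ask whether ignoring the pairing hid a difference. Only 52 of our 242 tumours have a partner. With a within-patient correlation of 0.5, accounting for that overlap shrinks the standard error of the group difference by roughly 10%, moving p from 0.2 to about 0.16. Analysing just the pairs would need a correlation around 0.75 to make the same effect significant. That seems unlikely for sparse bacterial reads, so pairing is a poor explanation.

Next, what are we counting? These libraries were poly(A)-selected, which discards most bacterial RNA from tissue that had little to start with. C. acnes can inhabit the prostate, but it is also a very common skin and reagent contaminant. Background could easily match or exceed its tissue signal. Does that cancel between groups? Not in a ratio: if background supplies nine units and tissue one, doubling the tissue contribution changes the total by only 10%. Flagging the species cannot tell us which reads came from where.

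Our denominator need not cancel either. Percent abundance depends on every other taxon, so differences in handling, RNA yield or misassigned human transcripts can shift it with no change in bacterial load. Sequencing batch checks miss some of these. The twenty hits face the same problem, and if we tested roughly 400 taxa, about twenty could pass by chance.

We therefore report no detectable difference in C. acnes read share and leave it off the shortlist. The slight tumour excess is most likely noise in a background-heavy measurement, and says little about colonisation or a role in disease. Next we prioritise taxa that survive false discovery correction, contaminant checks and stricter human read removal, checking them per million total reads and within the 52 pairs. Survivors need qPCR or in situ confirmation in independent tissue with appropriate blanks.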